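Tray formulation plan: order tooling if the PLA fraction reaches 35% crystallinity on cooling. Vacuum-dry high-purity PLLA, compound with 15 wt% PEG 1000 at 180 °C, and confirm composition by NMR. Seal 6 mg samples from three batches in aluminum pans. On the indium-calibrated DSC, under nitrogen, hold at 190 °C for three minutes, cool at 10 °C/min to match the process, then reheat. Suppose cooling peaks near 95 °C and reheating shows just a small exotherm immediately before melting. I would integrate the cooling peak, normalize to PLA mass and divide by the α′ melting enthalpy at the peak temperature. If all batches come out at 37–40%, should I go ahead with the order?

With only two to five points of margin, I need to consider both the measured heat and the value it is divided by. PEG 1000 crystallizes far below 95 °C, so it should not inflate the peak. Drying limits hydrolysis, NMR supports the mass correction, and integrating on cooling avoids counting crystals formed during reheating. Using an enthalpy at the peak temperature is also right, because the heat of fusion falls with temperature.

The choice of crystal form worries me more. Neat PLLA crystallizing near 95 °C forms mostly the disordered α′ phase, but this sample contains 15% plasticizer. PEG increases chain mobility and can shift formation of the ordered α phase to lower temperatures, so the usual boundary may not apply. The small exotherm before melting is consistent with some α′ reorganizing into α. However, a mixture of the two forms could produce it too, so it does not establish that α′ dominates.

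This matters because α releases more heat per gram of crystal. As rough estimates near 95 °C, I would use 80 J/g for α′ and 105 J/g for α. If the crystals were all α, the reported 37–40% would really be about 28–31%. Even an α share of roughly a fifth to a half would erase the margin. Agreement between batches offers no protection, because all three would share the same wrong denominator.

I would hold the order for one check: wide-angle X-ray scattering on samples given the same DSC cooling program and removed before reheating. I would use it to estimate the α and α′ proportions, recalculate with the weighted enthalpy, and order only if the result still clears 35%. I am unsure how much α is present, but fairly confident that the risk of a false pass justifies checking before buying tooling.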